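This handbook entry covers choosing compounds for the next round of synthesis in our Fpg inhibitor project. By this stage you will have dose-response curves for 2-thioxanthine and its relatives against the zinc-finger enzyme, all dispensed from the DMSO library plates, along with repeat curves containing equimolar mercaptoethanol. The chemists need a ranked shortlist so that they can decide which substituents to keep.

1. Run LC-MS on each stock before ranking, because potency may reflect how much finger-oxidising disulfide has formed in DMSO.
2. Retest freshly dissolved, reduced material without DMSO. Expect pure 2-thioxanthine to do nothing at 400 µM.
3. Record zinc release over an hour with 4-(2-pyridylazo)resorcinol at 500 nm, because endpoints hide partial protection.
4. Run equimolar thiol beside TCEP at five times the compound concentration. Thiols may barely slow oxidation, so the mercaptoethanol curves clear nothing.
5. Rank only activity belonging to verified reduced compounds, or the chemists may end up optimising disulfide formation.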